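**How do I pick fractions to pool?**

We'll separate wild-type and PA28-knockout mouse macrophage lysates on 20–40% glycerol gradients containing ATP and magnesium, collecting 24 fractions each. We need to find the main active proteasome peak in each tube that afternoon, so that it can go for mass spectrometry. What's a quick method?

**Best answer**

The obvious choice, peptide cleavage, lumps different particles together, so a missing component can hide behind those still working. Macrophage peaks can look nearly normal without PA28, while LMP7 loss has conflicting effects. Results vary by lab, and anyone inferring composition should blot for both and check against knockouts.

You only need the peak's position, though. Whether or not losing PA28 alters its height, the active fractions are the ones you want.

Incubate a little of each fraction with 100 μM Suc-LLVY-AMC for 30 minutes at 37°C, keeping the remainder on ice. Expect the control peak near 31–33% glycerol, and pool around each tube's own maximum.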